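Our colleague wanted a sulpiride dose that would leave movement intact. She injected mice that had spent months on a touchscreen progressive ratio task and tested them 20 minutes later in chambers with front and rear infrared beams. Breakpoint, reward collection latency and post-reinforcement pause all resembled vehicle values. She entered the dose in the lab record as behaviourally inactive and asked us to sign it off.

Check the beams before signing. Divide each beam's count by session minutes, since sessions end when mice quit, and compare front and rear rates separately with each mouse's vehicle rates. Marginal dopamine blockade can cut spontaneous activity by perhaps a quarter while breakpoint holds. Collecting rewards is also well practised, so normal latencies cannot establish normal movement. Training may protect these actions, although that explanation is unconfirmed and the evidence is limited. If rates fell, she should record the dose as active and withdraw any claim that it spares movement.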